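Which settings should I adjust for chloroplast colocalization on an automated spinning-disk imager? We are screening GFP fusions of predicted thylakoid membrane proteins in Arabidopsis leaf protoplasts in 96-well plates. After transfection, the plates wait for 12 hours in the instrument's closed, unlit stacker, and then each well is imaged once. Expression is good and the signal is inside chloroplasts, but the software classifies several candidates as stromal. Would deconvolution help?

Try changing where the plates wait. In an unlit stacker, imported proteins may really be stuck in the stroma because thylakoid delivery can need light, and deconvolution cannot fix that. Make duplicate plates and keep both at 22 °C for 12 hours, one dark and one under growth lamps during the source plants' daytime. Include soluble stromal marker wells on each. Where a candidate overlaps chlorophyll only after illumination, and the marker does not, trust the illuminated well. Check every candidate this way, since it is unknown how many proteins behave like this.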